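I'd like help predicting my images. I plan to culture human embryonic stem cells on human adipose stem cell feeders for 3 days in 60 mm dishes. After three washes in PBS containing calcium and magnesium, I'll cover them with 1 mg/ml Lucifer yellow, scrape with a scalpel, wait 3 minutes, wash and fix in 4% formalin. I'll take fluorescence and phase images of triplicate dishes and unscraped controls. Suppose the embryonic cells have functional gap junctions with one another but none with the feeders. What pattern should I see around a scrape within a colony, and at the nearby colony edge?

You should see brightly loaded cells lining the scrape, with fluorescence fading over several cell rows into the colony. Where dye reaches the colony edge, it should stop sharply, leaving adjacent feeders dark but visible by phase. Unscraped controls should be essentially dark.

Lucifer yellow enters wounded cells and is small enough to pass through gap junctions, but cannot cross intact membranes. Cytoplasmic bridges or fusions could also pass dye, but they would link occasional pairs or small clusters, too few to produce graded spread along the whole scrape. Any feeders cut by the blade will load directly and may pass dye to other feeders.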